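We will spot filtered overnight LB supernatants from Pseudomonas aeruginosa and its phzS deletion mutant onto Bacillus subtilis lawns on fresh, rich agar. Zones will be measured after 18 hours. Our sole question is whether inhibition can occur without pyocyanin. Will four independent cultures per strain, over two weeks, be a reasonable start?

Review: Nutrient depletion is no concern, since fresh agar feeds the lawns. The design does resemble attempts to collect an intermediate by removing the enzyme that consumes it. Such blocks can leave little intermediate, which misleads whenever the conclusion depends on its presence. Here that would be 5-methylphenazine-1-carboxylic acid (5MPCA), but your question requires only that pyocyanin be absent, and the deletion ensures that either way.

A study of 5MPCA itself would be different. For unknown reasons, phzS mutants can yield little, though laboratories disagree, so it would need an LC-MS check. Its better source would be E. coli expressing phzA-G, phzM and late-frameshifted phzS, grown at 30 °C under selection, with 5 mM dithiothreitol added to the filtrate. You need none of that. Run your four cultures per strain, pair mutant and parent by day, and count each culture as one replicate.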